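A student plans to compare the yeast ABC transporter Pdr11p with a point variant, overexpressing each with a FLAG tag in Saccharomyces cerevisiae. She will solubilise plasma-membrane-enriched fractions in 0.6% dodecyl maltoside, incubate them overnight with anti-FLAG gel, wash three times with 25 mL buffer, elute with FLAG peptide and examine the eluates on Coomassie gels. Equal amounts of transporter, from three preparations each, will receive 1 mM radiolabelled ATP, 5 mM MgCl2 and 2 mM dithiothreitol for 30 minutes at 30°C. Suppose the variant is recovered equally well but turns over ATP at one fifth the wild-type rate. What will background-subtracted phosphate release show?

Subtracting a no-enzyme blank removes free phosphate in the label and spontaneous hydrolysis, but it leaves any ATPase that came through the purification. Such activity would add to both samples, so it would not cancel in the ratio. The obvious candidate is Pma1p, the abundant plasma membrane proton pump.

If contaminants supplied a tenth of the wild-type signal, the variant would read 28% instead of 20%. To make it look even half as active as wild type, they would have to supply nearly 40%. A fast ATPase can contribute more than its Coomassie band suggests, but anti-FLAG capture, three large washes and peptide elution together select strongly for an overexpressed tagged protein. Pma1p also depends on lipids and tends to lose activity during prolonged detergent exposure. A small residual contribution is plausible, but there is no particular reason to expect a dominant one. An untagged mock purification would measure it directly.

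The other possible mismatch is that wild type consumes more ATP, so depletion or ADP accumulation could slow it first and narrow the gap. That would require substantial conversion. As a rough illustration, 0.5 µg of transporter at 100 nmol per minute per mg releases 1.5 nmol in 30 minutes, only 3% of the ATP in a 50 µL reaction. The counts themselves will show whether she stays below about 10%. Equal recovery also means that matching transporter amounts brings in similar amounts of detergent, peptide and contaminants, so those should not favour either sample.

She should see the variant release about one fifth as much phosphate as wild type, an approximately 80% reduction, despite similar Pdr11p bands on the gel. Slight carryover might lift that fraction a little, but the comparison should clearly reveal the catalytic defect.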